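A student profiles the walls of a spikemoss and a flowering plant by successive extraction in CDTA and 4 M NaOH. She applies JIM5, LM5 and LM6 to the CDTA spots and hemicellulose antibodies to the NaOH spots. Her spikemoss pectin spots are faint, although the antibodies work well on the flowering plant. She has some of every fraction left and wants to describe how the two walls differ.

Question 1. Pectin is conventionally read from CDTA alone, which can miss most of it in a spikemoss. Why?

Answer. Spikemoss homogalacturonan, galactan and arabinan epitopes need NaOH for effective release. Her faint spots may simply mean that she probed the wrong fraction.

Question 2. Which antibodies should she now apply to the NaOH extract, given that alkali removes methyl esters?

Answer. She should apply all three, including JIM5, which can recognize homogalacturonan even after 4 M NaOH. Laboratories differ in how well that binding persists, so she should add LM19 for unesterified homogalacturonan.

Question 3. What must she establish before reporting a difference?

Answer. The pattern is well supported in only one spikemoss, so she should probe both extracts of her own plants. For each antibody, she divides the NaOH signal by the sum of the CDTA and NaOH signals, using unsaturated spots from equal starting wall mass. A value above one half means that her original layout missed most of the extractable signal. To call pectin scarce, she also needs sugar measurements on the unextracted walls, both extracts and the residue.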